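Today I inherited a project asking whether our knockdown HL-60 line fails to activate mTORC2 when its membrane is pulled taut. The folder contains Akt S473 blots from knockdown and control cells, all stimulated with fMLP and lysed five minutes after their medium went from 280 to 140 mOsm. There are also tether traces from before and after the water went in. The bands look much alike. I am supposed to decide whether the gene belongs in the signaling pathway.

First I must establish whether the treatment raised tension at all. These cells can buffer a halving of osmolarity, so similar bands could reflect a missing stimulus. Support for that is limited and other groups' findings vary, which makes our own traces the test.

I will keep single-step breaks within 15 seconds and compare each cell's force before and after dilution. If force is flat, these blots cannot place the gene, although a brief or slight tension rise remains possible.

In that case I will try 110, 90 and 70 mOsm, adding 280/C − 1 volumes of water for target C and holding fMLP steady. I want the least dilution that dependably increases paired forces. By 70 mOsm, I expect controls to depolarize and gain Akt phosphorylation. Only with a verified dose will I repeat the blots.

I also need both lines' baseline forces, because strong shock can bring different starting tensions to similar values. Finally, any signaling defect should recur under 40% radial stretch, with cells plated on pre-stretched substrate as controls.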